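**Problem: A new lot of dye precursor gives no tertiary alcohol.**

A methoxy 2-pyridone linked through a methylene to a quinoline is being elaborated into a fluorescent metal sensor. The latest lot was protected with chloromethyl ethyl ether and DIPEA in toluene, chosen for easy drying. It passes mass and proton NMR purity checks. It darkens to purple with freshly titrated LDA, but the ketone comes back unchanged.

**Likely cause:** The ethoxymethyl group is on nitrogen. Weakly polar solvents encourage this, and the resulting compound can form a coloured anion that fails to add. Further drying will not correct the connectivity.

**Diagnosis:** Obtain carbon and HMBC spectra. Suspect the N-isomer if the group's isolated methylene appears at 71–78 ppm rather than near 91 ppm. Cross-peaks to both ring carbons beside nitrogen confirm it.

**Remedy:** Repeat the protection in dry DMF, where oxygen can be preferred by around four to one. Do not reach for silver carbonate, which can yield nothing but N-isomer despite its reputation. Charge the pyridone at 0.3 M, then DIPEA (2 equivalents), then chloromethyl ethyl ether (3 equivalents), using a hood and carcinogen precautions. Leave for 3 hours at room temperature, partition between water and ethyl acetate, and record the crude ratio. Chromatograph from 9:1 hexanes/ethyl acetate and lithiate the verified O-ether.

**Limits:** Few scaffolds support this advice. Related 2-quinolones may alkylate on nitrogen even in DMF and still add, so confirm attachment and reactivity for each dye core.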